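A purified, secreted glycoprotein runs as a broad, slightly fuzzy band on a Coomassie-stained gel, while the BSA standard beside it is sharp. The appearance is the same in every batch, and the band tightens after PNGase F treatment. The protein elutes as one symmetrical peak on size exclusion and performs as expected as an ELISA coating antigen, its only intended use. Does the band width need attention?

No, this is how a glycoprotein normally runs. Each molecule carries a slightly different set of glycans, so the population migrates over a range of apparent masses. BSA is sharp because it isn't glycosylated.

The tightening after PNGase F shows that N-linked glycans account for the spread, and the symmetrical peak, consistent batches and good ELISA performance all support a sound prep. Carry on using it as it is, and keep a gel image as a reference for future batches.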